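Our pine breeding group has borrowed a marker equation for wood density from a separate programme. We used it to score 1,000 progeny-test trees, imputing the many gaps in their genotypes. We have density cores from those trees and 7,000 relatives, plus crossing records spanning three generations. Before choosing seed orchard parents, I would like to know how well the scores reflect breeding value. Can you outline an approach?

Treat score and density as two traits in a pedigree REML analysis, and read accuracy from their additive genetic correlation. Give each an estimated residual variance, and estimate the residual covariance because scored trees were also cored. Stray pollen, swapped labels and faulty imputation mean that even a DNA score may be only partly heritable on your pedigree. If it is half heritable, forcing its residual to zero should understate accuracy by roughly 30%. That figure comes from theory, so check it with a constrained refit. Publish the score's heritability beside the accuracy, each with its standard error.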